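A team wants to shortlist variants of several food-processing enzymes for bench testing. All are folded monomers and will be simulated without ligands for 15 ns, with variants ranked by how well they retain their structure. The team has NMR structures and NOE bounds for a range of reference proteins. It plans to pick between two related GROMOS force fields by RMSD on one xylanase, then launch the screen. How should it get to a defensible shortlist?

Question 1. Can the xylanase justify the screen's force field?

No. In these short runs, protein identity and starting velocities shift metrics more than the force field does, and winning one metric often means losing another.

Question 2. What should precede screening?

Run about five diverse references in matched triplicates. Compare within-protein differences in RMSD, hydrogen bonds, surface area, secondary structure and NOE violations. If references disagree, try more, with a mixed-effects analysis.

Question 3. Which force field should generate the shortlist?

Provisionally use one that leads across references and metrics. Without one, choose by the screen's priority metrics and disclose the trade-offs.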